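Adding extra plasmid to a dish of primary blood vessel cells does not reliably yield extra protein. The cells probably recognize the DNA as foreign and mount a defense that suppresses it. More generally, a technique applied to living material is also a stimulus, and the result includes the cells' reaction.

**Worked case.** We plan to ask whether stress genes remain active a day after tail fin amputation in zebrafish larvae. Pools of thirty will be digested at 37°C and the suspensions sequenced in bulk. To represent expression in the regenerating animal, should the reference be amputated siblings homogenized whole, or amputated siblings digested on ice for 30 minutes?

The second reference keeps cells alive while taking them apart, which gives them time to react. Digestion, like the plasmid, is a tool that cells notice. On ice they still transcribe heat shock genes, as well as cold-specific ones. Matching levels in the two digests could therefore be credited to regeneration when preparation produced them.

Choose immediate homogenization, remembering that its mixture of cells differs from a suspension's. To identify induced genes directly, include 10 mM 4-thiouridine during a 30-minute digest in the dark, alongside an unlabeled digest. Label intact amputated siblings for the same period. Alkylate the RNA with iodoacetamide, so that new transcripts show T-to-C changes, and attribute to preparation those genes heavily labeled only in the digest.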